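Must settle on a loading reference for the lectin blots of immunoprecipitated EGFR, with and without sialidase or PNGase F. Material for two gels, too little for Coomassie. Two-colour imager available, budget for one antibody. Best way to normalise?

I'll normalise each lectin signal to total EGFR in the same lane, which corrects for IP recovery, loading and transfer. The antibody to buy is a phosphorylation-independent one against the cytoplasmic domain, where neither enzyme affects binding. PNGase F converts glycosylated asparagines to aspartate, so an ectodomain antibody whose epitope spans one may lose signal even if it doesn't need the glycan. A directly labelled antibody avoids needing a secondary.

I'll split one IP into mock, sialidase and PNGase F aliquots, then read lectin at 800 nm and EGFR at 700 nm. Each band needs its own box, since PNGase F drops EGFR from about 175 to 135 kDa. I'll report lectin/EGFR ratios relative to mock.

I'll block with glycoprotein-free blocker, because milk binds lectins. IgG heavy chain is a poor reference because it doesn't track EGFR recovery. Gel two stays for a repeat, or a parallel EGFR blot if the probes interfere.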